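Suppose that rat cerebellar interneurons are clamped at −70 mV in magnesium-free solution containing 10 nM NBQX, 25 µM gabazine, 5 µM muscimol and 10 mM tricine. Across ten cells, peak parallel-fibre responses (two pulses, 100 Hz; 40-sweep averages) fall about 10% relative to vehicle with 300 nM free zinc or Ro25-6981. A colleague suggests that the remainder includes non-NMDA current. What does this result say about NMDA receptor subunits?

I'll follow the glutamate from the parallel fibre to the measured peak. It first reaches synaptic AMPA receptors, and some then spills over to the largely extrasynaptic NMDA receptors of these interneurons. At −70 mV without magnesium, both carry inward current, so isolation depends on the NBQX. The stated 10 nM is a thousandth of the usual 10 µM and below the roughly 100 nM needed for half-block. Most of the AMPA current should survive.

Could chloride current contribute too? Muscimol activates GABA-A receptors, but 25 µM gabazine is roughly a hundred times its own inhibition constant and should largely suppress both that action and evoked inhibition. Any steady remainder would mostly disappear with baseline subtraction. Tricine buffers zinc, but the 300 nM is already specified as free, so the blocker isn't being lost there.

The last step is taking the peak, which favours fast AMPA current and leaves out much of the slow NMDA charge. With only two pulses, AMPA current could easily dominate, and averaging forty sweeps preserves it. If NMDA receptors supplied, for illustration, 20% of the peak, blocking half their current would produce the observed 10% fall. The same fall could come from weak inhibition of a pure NMDA response, but this solution is very unlikely to provide one.

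I think the colleague is right, and the result cannot establish subunit proportions. In particular, it doesn't show that GluN2A and GluN2B are minor or that GluN2C or GluN2D carries the remainder. The Ro25-6981 effect is compatible with some GluN2B, and the zinc effect with GluN2A, although 300 nM zinc also partly inhibits GluN2B. I would check whether the NBQX concentration is a unit error. If it isn't, I would repeat in 10–20 µM NBQX, using a longer train if needed, retest both blockers and confirm that D-AP5 abolishes the response.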